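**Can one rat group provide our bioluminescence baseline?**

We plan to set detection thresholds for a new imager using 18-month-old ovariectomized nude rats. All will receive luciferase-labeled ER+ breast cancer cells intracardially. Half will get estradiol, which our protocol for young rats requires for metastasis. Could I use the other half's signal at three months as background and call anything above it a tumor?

Take your background from age-matched rats given luciferin but no cancer cells. An injected animal is not a blank merely because it gets no hormone. In aged NSG mice, ER+ cells whose spread is driven by estradiol in young hosts can grow in the head and body without it, even after the ovaries are removed. That has not been established in rats, but if it happened in yours, the threshold would include tumor light and hide real lesions.

Before committing the full cohort, inject a few aged and a few young ovariectomized rats, and leave both unsupplemented for three to four months. Scan them regularly, comparing head and body separately with the uninjected blanks. More growth in the old rats means you should plan around their incidence. As much or more in the young suggests that growth may not require aging. If both remain negative, check the cells in young rats on estradiol.

Until you have that answer, manage every injected rat for possible systemic disease, including a humane limit on body tumor burden.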